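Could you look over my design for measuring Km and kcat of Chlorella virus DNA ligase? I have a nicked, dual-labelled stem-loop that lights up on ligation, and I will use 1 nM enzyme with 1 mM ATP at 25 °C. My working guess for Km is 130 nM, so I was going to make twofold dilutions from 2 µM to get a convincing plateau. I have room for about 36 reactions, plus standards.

Move most of your wells below 300 nM, using 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. At higher concentrations a beacon can brighten late, so your plateau could reflect the reporter and give underestimates of both constants.

Spend the remaining three wells on 300, 600 and 1,200 nM. The threshold is not established across beacons, and these will help reveal yours. Set the cutoff comfortably below any lag or drop in rate.

Should rates drop, run the full range with a fluorescently end-labelled substrate lacking the quencher, stop early, and resolve it on a urea gel. Compare fraction ligated multiplied by concentration, and entertain substrate inhibition only if that also drops. High wells that show no lag and match the gel can join the fit.

Convert the accepted slopes to rates by dividing by the sealed-minus-nicked calibration slope. Then fit v = Vmax[S]/(Km + [S]) and divide Vmax by enzyme concentration. Your kcat will be extrapolated, so confirm that it survives removing the highest retained concentration.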